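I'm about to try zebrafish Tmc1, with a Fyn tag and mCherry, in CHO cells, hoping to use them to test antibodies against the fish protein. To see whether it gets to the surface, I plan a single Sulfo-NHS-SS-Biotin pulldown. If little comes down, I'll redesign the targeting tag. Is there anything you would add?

A quick verdict of "not delivered" could cost you a usable construct. Fyn-tagged mouse TMC1 labels poorly in PIEZO1-knockout HEK293T cells despite reaching the surface, while its human counterpart labels well. Whether fish Tmc1 in CHO cells does likewise is an open question.

Label and image yours beside an internally retained control, scoring confocal Manders overlap with EGFP-CAAX. If neither test separates them, redesign. If only imaging does, keep the construct, confirm enrichment in isolated plasma membranes and, since your antibody tests need actual insertion, stain an extracellular epitope on intact cells.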